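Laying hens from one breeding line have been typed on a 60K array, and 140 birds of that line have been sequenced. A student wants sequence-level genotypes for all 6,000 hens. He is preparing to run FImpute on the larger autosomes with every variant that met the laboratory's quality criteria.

**What should he check first?** He should count sequence variants and array markers per megabase and compare them with chromosome medians. Variant-rich, marker-poor windows survive quality filtering, yet one can abort a whole chromosome.

**What if a run aborts?** He should remove its most extreme block from both genotype files and the map, renumber, rerun, and report the gap as untested.

**Are such windows safe if it finishes?** Not necessarily, because sparse markers distinguish haplotypes poorly. He should flag them and check their accuracy in masked, withheld sequenced birds.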